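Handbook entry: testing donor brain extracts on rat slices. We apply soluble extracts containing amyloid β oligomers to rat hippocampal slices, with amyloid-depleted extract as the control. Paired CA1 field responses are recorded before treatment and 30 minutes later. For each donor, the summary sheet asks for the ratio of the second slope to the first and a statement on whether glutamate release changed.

1. Enter an unchanged ratio as "altered release not excluded." Oligomers might conceal an increase by desensitizing resting AMPA receptors, although this explanation is unreplicated.
2. Base your statement on FM1-43 unloading, because it bypasses those receptors. Check both directions, since low doses can enhance release, higher doses can depress it, and preparations vary.
3. For supporting evidence, repeat both extracts in 100 µM cyclothiazide, which blocks desensitization.
4. Measure that drug's own effect against time-matched slices without it, because labs disagree on whether desensitization ordinarily lowers the ratio.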